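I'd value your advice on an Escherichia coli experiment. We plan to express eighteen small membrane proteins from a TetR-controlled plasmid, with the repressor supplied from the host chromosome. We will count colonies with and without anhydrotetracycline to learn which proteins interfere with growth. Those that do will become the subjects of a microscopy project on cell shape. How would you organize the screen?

I would pair induction with transformation into a matched host lacking TetR. The reason comes from mycobacterial vapC genes on pSE100, where induction misses Rv3320c even though it cuts Mycobacterium smegmatis transformation a thousandfold or more without the repressor. The benefit is unproven for E. coli membrane proteins, but the pair is the place to start.

Transform equal amounts of each plasmid and empty vector into the repressor-free host. Express each yield, in colonies per microgram, as a fraction of the vector's. Include a known inhibitor and a well-tolerated insert to check how far apart they fall in your system, and set your cutoff from those controls.

Next, introduce the same preparations into the TetR host without inducer. A preparation that fails there too needs checking before you blame its gene. Use the resulting colonies for your planned induction counts.

Describe proteins that show nothing in either test as negative at the expression achieved, and shortlist every protein that is positive in at least one, recording which test found it.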